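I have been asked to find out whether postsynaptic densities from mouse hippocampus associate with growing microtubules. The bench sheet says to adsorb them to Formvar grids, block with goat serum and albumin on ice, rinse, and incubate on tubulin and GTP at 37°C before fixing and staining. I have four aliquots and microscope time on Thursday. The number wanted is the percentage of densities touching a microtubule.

All the blocking here is cold, but the assay is warm. Cold-blocked Formvar can still hold microtubules at 37°C, so I could end up counting chance contacts. Warming may expose new sites, though that is unproven, and prewarming in buffer would not cover them. Before adding tubulin, I will block again for 15 minutes at 37°C in 10% goat serum with 1:100 protease inhibitors, then rinse briefly. The evidence for this is mostly qualitative, so I will first check that sample-free grids blocked this way stay nearly bare beside unblocked and cold-blocked ones.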